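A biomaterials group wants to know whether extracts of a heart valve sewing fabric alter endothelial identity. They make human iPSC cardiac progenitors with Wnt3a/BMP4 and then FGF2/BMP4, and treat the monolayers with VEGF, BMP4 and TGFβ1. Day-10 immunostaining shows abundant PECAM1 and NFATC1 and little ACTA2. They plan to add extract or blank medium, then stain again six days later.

Let P be the starting endothelial fraction, d the share lost spontaneously, and e the share of the remainder lost through the extract. In this simple model, blanks finish at P(1 − d) and exposed wells at P(1 − d)(1 − e). Their difference is P(1 − d)e.

Day-10 staining measures only P. Yet d can exceed one half by day 16, probably because BMP4 and TGFβ1 themselves promote mesenchymal transition. A harmful fabric could then appear nearly inert.

To reduce d, derive fresh cells without those two factors during specification. Plate day-4 progenitors on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165, adding 10 µM Y27632 for one day. Feed on alternate days, and maintain that VEGF dose through day 16 in both blank and extract wells.

Support for this recipe rests on one line, and laboratories differ in what they see, so estimate d yourself. Compared with day-10 cells, day-16 blanks should retain cobblestone shape, PECAM1 and nuclear NFATC1, with little rise in COL1A1, POSTN, CDH2 or TWIST1.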